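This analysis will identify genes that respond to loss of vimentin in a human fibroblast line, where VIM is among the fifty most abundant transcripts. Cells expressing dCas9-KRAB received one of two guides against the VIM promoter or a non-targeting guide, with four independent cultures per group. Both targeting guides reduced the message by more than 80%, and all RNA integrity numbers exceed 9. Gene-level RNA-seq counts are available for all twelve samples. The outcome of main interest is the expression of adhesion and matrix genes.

We will compare each targeting guide directly with the non-targeting control, reporting genes that change concordantly at a 5% false discovery rate. Such an abundant target would favor hfCas13d in a Cas13d experiment, because activated DjCas13d can cut bystander RNAs and shift hundreds of genes despite intact rRNA. That ranking varies between labs and should be checked with an untargeted reporter by anyone using those enzymes. Here, dCas9-KRAB represses transcription and cuts no RNA, so the mechanism is absent. The standard analysis will proceed without additional controls.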